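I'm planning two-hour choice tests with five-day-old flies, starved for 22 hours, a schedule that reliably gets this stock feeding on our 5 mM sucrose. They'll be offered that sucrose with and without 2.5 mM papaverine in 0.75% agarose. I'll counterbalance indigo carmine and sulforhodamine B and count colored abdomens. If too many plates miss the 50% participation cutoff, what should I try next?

Most people would suggest that the flies aren't hungry enough, but your schedule already gets them eating this sucrose.

Look instead at how feeding becomes visible: the evidence is a label mixed with the very substance you're testing. A treatment that suppresses a readout will seem to suppress the process behind it. Cell biologists meet this with importazole, which blocks nuclear import but can also reduce the overall amount of the tagged protein used to follow it, possibly by impairing its expression. Import then looks more strongly blocked than it is.

Your readout is dye, and half your plates pair papaverine with blue. If that blue is lost, a fly that ate only papaverine food is scored as empty, and one that ate both is scored as red. Participation reads low, avoidance reads high, and good plates get thrown out.

Papaverine food does in fact make indigo carmine less visible over time, although the evidence is qualitative and the cause unknown. So stop counterbalancing, preferably from the start. Use 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain food on every test plate. Alternate positions, and measure color bias on separate sucrose-only plates. Keep the 50% cutoff, and report participation and preference only from plates with papaverine in red.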